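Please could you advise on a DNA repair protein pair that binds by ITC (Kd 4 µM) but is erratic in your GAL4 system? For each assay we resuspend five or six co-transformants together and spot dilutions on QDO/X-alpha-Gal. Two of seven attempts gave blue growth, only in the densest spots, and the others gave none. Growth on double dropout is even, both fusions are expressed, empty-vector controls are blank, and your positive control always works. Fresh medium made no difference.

Probably only a small minority of your co-transformants activate the reporters, which can happen with a real interaction. Most pools of five or six would then contain no responder, and the rest would look weak. QDO is also stringent for a 4 µM interaction. Less likely, the growth comes from rare reporter-activating mutants or stray positive-control cells.

To check, stop pooling and lightly patch 100 fresh colonies individually on double dropout and QDO/X-alpha-Gal, with equal numbers of both empty-vector controls. After three to five days at 30 °C, count the fraction that grow and turn blue, and compare with the controls by Fisher's exact test. An excess that recurs in an independent transformation is a positive, even if most colonies fail.

For milder selection, spot individual clones and controls, using 5 µl of tenfold dilutions from OD600 0.5, on -Leu/-Trp/-His with 0, 1, 2.5 and 5 mM 3-AT, and read at three, five and seven days. If this lifts more clones above the controls, you can use it as your assay.

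If responders are too rare to distinguish from background, or you still have the earlier blue growth, streak it out, rescue and sequence the plasmids, and retransform, again scoring 100 colonies. Sequencing exposes control plasmids or altered inserts, while a host mutation will not transfer. Discard any contaminants or mutants.

If nothing exceeds the controls, swap bait and prey and try the exact fragments used for ITC, since a fusion can mask the binding site. Failing that, use a pull-down or co-IP, as a two-hybrid negative would not overturn your ITC result.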